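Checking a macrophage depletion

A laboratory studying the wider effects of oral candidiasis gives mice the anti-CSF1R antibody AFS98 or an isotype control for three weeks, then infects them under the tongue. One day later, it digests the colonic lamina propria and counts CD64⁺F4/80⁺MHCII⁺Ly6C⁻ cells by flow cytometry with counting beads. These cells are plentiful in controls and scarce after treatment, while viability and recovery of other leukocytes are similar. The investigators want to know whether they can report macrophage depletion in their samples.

A hasty verdict that these cannot be lost macrophages would confuse the site of infection with the tissue sampled. That doubt belongs to the acutely infected tongue, where about four days of CSF1R blockade removes CD64-high Langerin⁺ dendritic cells and leaves Langerin⁻ macrophage-like cells near control numbers. These samples come from the colon, whose mature macrophages depend on CSF1R and are well identified by this panel. The usual reading therefore stands. Calculate the fraction depleted as 1 − (treated count ÷ isotype count), using cells per colon, and report it as colonic macrophage depletion.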